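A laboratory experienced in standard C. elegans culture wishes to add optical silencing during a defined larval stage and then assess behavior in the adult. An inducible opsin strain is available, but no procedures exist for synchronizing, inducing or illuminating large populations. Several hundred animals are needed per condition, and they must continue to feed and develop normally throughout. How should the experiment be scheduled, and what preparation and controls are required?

Allow a week per run, after piloting expression timing and light dose. Bleach adults, hatch overnight in M9, and plate about 150 larvae per dish at 20°C in darkness, on OP50 containing 100 to 500 µM all-trans retinal. L4 begins roughly 35 hours later.

Assuming a heat shock promoter, immerse sealed plates at 33°C for 30 minutes, about 12 hours before the target stage, since activity builds slowly. Keep feeding retinal through illumination, because free retinal seems to run out within hours, before new opsin can load. Illuminate seeded plates with a fan-cooled LED array (green for Arch, titrated up to about 15 mW/mm²), checking uniformity, agar temperature, pumping and growth. If feeding slows, use intermittent light. Test adults a day later under red light, since loaded opsin may persist even off retinal.

Include unlit, uninduced, retinal-free and identically treated wild-type controls. Confirm silencing in a sample by behavior, since tagged opsin fluoresces even without retinal. Match adults by stage, and score three independent runs blind.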